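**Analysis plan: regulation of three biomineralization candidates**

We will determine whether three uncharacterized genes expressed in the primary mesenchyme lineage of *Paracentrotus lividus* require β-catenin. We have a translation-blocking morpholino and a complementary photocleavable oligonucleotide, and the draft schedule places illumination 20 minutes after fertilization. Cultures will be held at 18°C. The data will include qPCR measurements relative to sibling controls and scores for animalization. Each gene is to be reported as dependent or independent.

The primary comparison will be between controls and embryos blocked before fertilization. The draft schedule cannot serve alone, because it leaves skeletogenic transcripts within twofold of controls although an earlier block removes them. Most embryos are animalized either way, so morphology will not validate a negative result.

1. **Establish the reference.** We will inject plain morpholino into unfertilized eggs.

2. **Prepare the timed group.** Sibling eggs will receive morpholino paired with the photocleavable strand. Starting 20 minutes after fertilization, they will receive 365 nm light at 60 mW/cm² for 20 minutes.

3. **Validate release.** Illumination before fertilization must match plain morpholino and silence a reporter carrying the target site.

4. **Include controls.** We will raise irradiated uninjected and unirradiated injected embryos, expecting late gastrulation in up to about 40% of the latter.

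5. **Sample twice.** Collections at 10 and 15 hours will separate activation from maintenance.

6. **Measure markers with the candidates.** The reference must lose both *tbr* and *foxA*. Loss of *foxA* alone does not demonstrate a prompt block, since it also follows release at four hours.

7. **Examine patterns.** We will perform in situ hybridization for candidates and markers. After release at 20 minutes, *tbr* occupies fewer, patchy cells that fail to ingress on time, a change that qPCR misses.

8. **Limit claims about timing.** Persistence in the timed group might reflect sufficient early β-catenin or a slow or incomplete block. We will not choose between these explanations or treat release time as an upper bound on the translation required.

9. **Classify.** A candidate removed by the early block will be reported as dependent, whatever the timed group shows. One with unchanged level and pattern under an early block that removes both markers will be reported as independent. If either marker persists in the reference, we will make no claim of independence.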